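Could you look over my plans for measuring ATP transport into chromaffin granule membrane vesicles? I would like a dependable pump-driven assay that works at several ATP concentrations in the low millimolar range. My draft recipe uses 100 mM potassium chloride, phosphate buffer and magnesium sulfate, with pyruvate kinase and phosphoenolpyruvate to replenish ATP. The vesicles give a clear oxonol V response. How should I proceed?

Plan on a separate chloride concentration for each ATP level, because the optimum increases roughly linearly between 0.5 and 8 mM ATP. Your 100 mM is likely to leave very little uptake. The oxonol response offers no reassurance, since most of the potential survives at chloride concentrations that stop transport.

First, replace the other inhibitors. You lose about half your uptake with 3 mM phosphate, 3 mM sulfate or just 20 µM phosphoenolpyruvate. Switch to HEPES, magnesium acetate, and creatine phosphate with creatine kinase.

Next, cross your ATP levels with 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, making up the salt difference with potassium gluconate. Subtract a bafilomycin blank for every combination. At 1 mM ATP, look for a maximum around 5 mM chloride.

Finally, fit a straight line to peak chloride against ATP and interpolate your working conditions. Include a chloride-free control with potassium acetate and nigericin, which should retain substantial uptake. These estimates apply to bovine vesicles, so let your own titration decide.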